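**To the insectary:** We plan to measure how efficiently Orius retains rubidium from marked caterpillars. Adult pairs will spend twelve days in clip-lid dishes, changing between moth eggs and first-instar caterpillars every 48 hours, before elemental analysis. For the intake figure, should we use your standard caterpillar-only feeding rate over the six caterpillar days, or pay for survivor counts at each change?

**Reply:** Our standard rate comes from animals with a different feeding record from yours, and what an organism has stored can influence it well into the next treatment. Freshly diluted bacteria, for instance, possibly retain enough protein from their overnight culture to obscure a response to new conditions.

Your bugs will meet each batch of caterpillars after two days of excellent food, whereas our reference bugs are persistently underfed. Using their rate would inflate your intake figure and make rubidium retention look too low.

Please order the counts. On your schedule Orius largely holds out for the next eggs, probably using reserves, and eats around a third as many caterpillars per period. Total intake will be near 15% of continuous caterpillar feeding, although caterpillars are present half the time. That ratio is too rough to serve as your denominator, so we will offer a fixed surplus, count survivors every 48 hours, and subtract losses from dishes without bugs.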